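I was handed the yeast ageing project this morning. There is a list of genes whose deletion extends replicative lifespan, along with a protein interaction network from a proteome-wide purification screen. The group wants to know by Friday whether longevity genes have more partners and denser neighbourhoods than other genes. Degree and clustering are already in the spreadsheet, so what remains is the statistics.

My list is rich in translation genes, and ribosomal proteins are densely connected regardless of lifespan. Proteome-wide screening preserves that biology, and equalising degree won't equalise function. I need non-longevity sets with my list's functional makeup. Since genes hold several annotations, I'll start with random, equal-sized sets and swap members singly, accepting only reductions in Σ(list count − control count)² across broad processes, until progress stops. I'll compare topology against 1,000 such sets and against unmatched ones. I can't predict the outcome in yeast, but only a surviving difference suggests something beyond annotated function.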